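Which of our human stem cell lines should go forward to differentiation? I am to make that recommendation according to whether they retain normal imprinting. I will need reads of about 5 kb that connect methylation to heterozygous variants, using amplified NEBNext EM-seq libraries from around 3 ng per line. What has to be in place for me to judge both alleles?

My ranking depends on having enough long library, and routine denaturation in 20% formamide at 85 °C would leave me with less than I could get. About 67% at 80 °C raises the yield.

Once oxidation and bead washing are finished, I'll collect each sample in 6.6 µL of elution buffer, add 13.4 µL of formamide, heat at 80 °C for 10 minutes and snap-chill. APOBEC tolerates the carryover in a 100 µL reaction, so its reagents go straight in. I'll prepare every line like this before scoring imprinting.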